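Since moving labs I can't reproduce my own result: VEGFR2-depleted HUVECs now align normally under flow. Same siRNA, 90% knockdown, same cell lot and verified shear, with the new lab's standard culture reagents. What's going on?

My best bet is the basal medium during flow. Have you gone from M199 to EBM-2, the base of EGM-2? VEGFR2 knockdown can impair alignment in M199, with or without growth supplements, yet leave it intact in EBM-2 with 2% serum, even though shear still phosphorylates the receptor there. The reason is unknown, and complete EGM-2 may behave differently. Next are serum and coating, because fibronectin, collagen and gelatin engage different integrins and change how cells signal under shear.

Compare the two labs' recipes, then run control and knockdown cells in both bases with 2% serum for 24 hours at 15 dyn/cm², switching medium four hours beforehand. Tie-2 knockdown is a useful positive control because it impairs alignment in both, though some cells may detach in low-serum M199. If channels are scarce, start with the complete old conditions against the new. Match confluence and score an early time point as well, since the defect may now be just a delay.

If the phenotype follows the base, use M199 for flow and report the dependence. Otherwise, ask your former lab for their actual serum and supplements, cross old and new medium with old and new coating, then swap components individually. If the old conditions don't restore it, blot cells from the end of the flow run, as faster growth can shorten knockdown, and check VEGFR3, which also contributes to shear sensing. Then use a second siRNA or a CRISPR pool to test whether the original effect was on target.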